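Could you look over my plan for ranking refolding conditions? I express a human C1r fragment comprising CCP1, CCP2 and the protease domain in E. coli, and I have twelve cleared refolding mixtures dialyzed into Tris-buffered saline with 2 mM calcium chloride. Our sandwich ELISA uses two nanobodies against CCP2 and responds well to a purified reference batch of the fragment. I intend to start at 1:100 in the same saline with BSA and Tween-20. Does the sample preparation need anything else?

Go ahead with the buffer you have chosen. Nanobodies like yours can miss C1r in serum, because there it is assembled with C1s and C1q into calcium-dependent C1, which probably obstructs their binding sites. Such samples call for 5 mM EDTA. Your fragment comes from E. coli, which supplies neither partner, so the calcium in your saline has no C1 to stabilize and a chelator would have none to dissociate.

Prepare a twofold standard series from the reference fragment in your sample diluent. Load each refolding mixture in duplicate at 1:100, 1:1,000 and 1:10,000, and include wells containing diluent alone. Incubate, wash and develop as you normally do.

Use the readings within the working range of the curve, multiply by their dilution factors, and check that the estimates for each mixture agree. Then multiply by the volume after dialysis and divide by the mass of protein you put into that refold. Rank the conditions on this recovery. Follow up the best few by size-exclusion chromatography, since recognition of CCP2 does not prove that the whole fragment is properly folded or free of aggregates.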